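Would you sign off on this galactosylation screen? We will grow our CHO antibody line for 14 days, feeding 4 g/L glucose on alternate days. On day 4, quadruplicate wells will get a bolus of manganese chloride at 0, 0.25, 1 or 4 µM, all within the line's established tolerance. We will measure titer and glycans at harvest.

Metal toxicity comes to mind first, but you are inside the tolerated range. A small one-off addition amid heavy feeding also recalls a way to miss active compounds, which may be overwhelmed by a similar bulk nutrient. Galactose or fucose can fail as boluses yet succeed when replacing much of the glucose. Labs disagree, and dose or timing may be the reason, so those sugars merit a replacement check before rejection.

That concern requires the additive to be a sugar substrate. Yours is a cofactor for galactosyltransferase, acts at trace levels, and doesn't compete with glucose as a raw material. Boluses suit it, so go ahead with the day 4 additions and your full glucose feed.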